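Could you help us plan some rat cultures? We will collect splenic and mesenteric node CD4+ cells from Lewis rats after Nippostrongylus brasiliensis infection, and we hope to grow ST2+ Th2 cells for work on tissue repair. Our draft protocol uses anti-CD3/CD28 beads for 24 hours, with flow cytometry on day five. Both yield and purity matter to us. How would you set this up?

Test whether the beads cost you ST2+ cells before committing to them. Split cells from each of at least three rats among IL-2 alone, IL-2 plus IL-33, and IL-2 plus IL-33 with your bead pulse. Start with 0.5 million cells/mL, 100 U/mL human IL-2 and 25 ng/mL IL-33, and replenish medium and cytokines in every well.

In C57BL/6 mice primed by a first Heligmosomoides polygyrus infection, those two cytokines generate ST2+ tissue-resident-like Th2 cells, and three days of plate-bound anti-CD3 with soluble anti-CD28 reduces their proportion and number. Whether this extends to rats, your parasite or a short bead pulse is unknown, so the pulse cannot be presumed safe.

On day five, record the percentage and total count of live GATA3+ST2+FOXP3− cells, since GATA3 alone would hide the loss. If no condition outperforms IL-2 alone, check priming, IL-33 activity and ST2 staining first. Otherwise, a drop with beads shows inhibition, though not its mechanism. Because you need both yield and purity, abandon the beads if either measure falls, and keep them if neither does.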